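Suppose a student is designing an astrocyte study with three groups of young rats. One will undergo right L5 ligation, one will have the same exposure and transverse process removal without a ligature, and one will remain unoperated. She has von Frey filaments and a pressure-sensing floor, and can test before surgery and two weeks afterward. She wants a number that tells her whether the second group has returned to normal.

Each filament application samples a curve relating force to reaction strength. Up-down testing reduces the reaction to yes or no and stays near the force where withdrawal begins. Two curves can share that point and diverge above it. A sham can therefore have a normal threshold, walk evenly and still be hyperalgesic.

It follows that we must sample the upper curve. In both sessions, test both hind paws of all rats with ascending filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Note forces that passively lift the paw.

Because a yes-or-no response saturates, we also need grades. Assign 0 to no response, 1 to contraction without movement, 2 to withdrawal, 3 to moving the body away and 4 to licking or biting. Let S(F) be the mean at force F, and interpolate linearly to find the threshold where S = 1.2.

Hyperalgesia concerns forces that were already painful. We therefore fix the lower limit at each paw's preoperative threshold, T, and the upper limit at the strongest filament, M, keeping the force scale unchanged:

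A = ∫ from T to M of max(S(F) − 1.2, 0) dF.

Rats differ at the outset, so we take each paw's increase:

H = max(A at endpoint − A before surgery, 0).

Flooring turns even random variation into a positive mean. The reference must therefore be age-matched naive rats, and the signed changes also need inspection. Compare right-paw scores using Kruskal-Wallis and Dunn's tests. Ligated paws should score high, and left paws should show no excess. Report thresholds and weight bearing separately.

Small groups can miss a difference, so recovery requires a sham-minus-naive confidence interval excluding a meaningful excess, judged from naive retest variability. Otherwise, treat shams as surgical controls or consider four weeks. Collect naive tissue regardless.

H does not measure spontaneous or wound pain. Evidence for lingering sham hyperalgesia is also narrow and mixed between labs, so test for it in your own preparation.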